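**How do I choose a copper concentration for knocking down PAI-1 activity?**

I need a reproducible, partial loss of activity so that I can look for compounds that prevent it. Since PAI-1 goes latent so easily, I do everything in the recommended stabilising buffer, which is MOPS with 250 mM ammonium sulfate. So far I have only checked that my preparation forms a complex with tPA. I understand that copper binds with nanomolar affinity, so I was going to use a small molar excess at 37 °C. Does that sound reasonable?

**Best answer**

Change the buffer for the copper step, or you will probably see very little happen. The salt that keeps your protein active also protects it against copper. For a 30-minute exposure, half-inactivation takes around 150 µM total copper in 100 mM ammonium sulfate, but more than a millimolar in 250 mM.

The nanomolar affinity is no guide either. It belongs to a separate, apparently protective site, which binds copper even in cold, high-salt buffer.

Here is what I would do.

1. Store the working stock cold in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4.
2. Prepare copper solutions in 17 mM MOPS at five-thirds of the desired final concentrations, aiming for zero and 5–1000 µM. Adjust them to pH 7.4 at 37 °C, as copper can pull the pH down by 0.2 units.
3. When you are ready to start, add 60 µL of each to 40 µL of 10 µM PAI-1. You now have 4 µM protein in 50 mM MOPS and **100 mM ammonium sulfate**. Include salt from your compounds in this accounting.
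4. Incubate for exactly 30 minutes at 37 °C.
5. Add equimolar tPA and quantify the complex by non-reducing SDS-PAGE.
6. Subtract background and divide by the equally incubated zero-copper sample. That sample will lose about a quarter of its activity, which is normal.
7. Plot the fraction against log copper and read off your target. Losing 80% should take more than 150 µM.

Treat my numbers as rough, because the evidence behind them is slim. Run your first titration at both salt levels to see whether sensitivity returns on dilution, and do not assume that an intermediate level will work. Then confirm the dose at your screening protein concentration, using stock that has sat cold for the full holding time. If the curve is ever flat, recalculate the final salt before adding more copper.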